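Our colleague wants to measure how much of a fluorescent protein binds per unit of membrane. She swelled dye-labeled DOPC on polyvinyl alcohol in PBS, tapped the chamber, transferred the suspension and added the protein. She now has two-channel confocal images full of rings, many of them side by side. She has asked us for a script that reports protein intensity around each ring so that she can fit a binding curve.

Remake the vesicles with little lipid, and lift them off by gentle pipetting instead of tapping. In PBS, DOPC grows as crowded domes anchored to the polymer, and a tap dislodges them in bunches. That probably explains her neighboring rings. Where two vesicles touch, the microscope merges two membranes and the protein may have poorer access, so the script could produce a misleading curve.

She should spread about 1.3 µg of lipid per cm², dry it under vacuum for two hours or more, and swell it for an hour in 1 ml of PBS. Without knocking the chamber, she should then slowly draw up and expel 200 µl just over the film. The harvest goes through a cut tip onto glass pretreated for five minutes with 3 mg/ml beta-casein. Sonicating the old batch would leave smaller vesicles with tubules and debris.

The yield at this load has not been quantified, so she should confirm that the rings stand alone before adding protein, and use less lipid if they do not.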